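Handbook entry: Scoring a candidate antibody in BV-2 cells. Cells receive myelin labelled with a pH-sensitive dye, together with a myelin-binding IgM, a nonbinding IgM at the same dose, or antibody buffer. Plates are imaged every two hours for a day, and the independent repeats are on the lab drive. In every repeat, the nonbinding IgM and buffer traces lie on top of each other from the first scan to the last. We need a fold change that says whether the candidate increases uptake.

1. Look at where the control IgM sits relative to buffer. A nonbinding IgM can depress day-long myelin uptake, and dividing by that lowered signal makes even an inactive candidate look stimulatory. Here the two traces coincide throughout, so the usual comparison with the isotype is sound.
2. Subtract background and calculate each well's area under the curve. Use the full 24 hours, because BV-2 groups may take more than ten hours to separate.
3. Average replicate wells, then divide the candidate's area by the isotype's area within each repeat. This cancels differences in overall brightness between runs.
4. Calculate the mean log ratio and its 95% confidence interval across at least three repeats, then convert back. Repeats are the independent units, since wells on a plate share one culture.
5. Report a specific increase if the interval lies above 1. List both antibodies' ratios to buffer alongside it, so readers can see that either baseline gives essentially the same fold change. No correction or second control IgM is needed.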